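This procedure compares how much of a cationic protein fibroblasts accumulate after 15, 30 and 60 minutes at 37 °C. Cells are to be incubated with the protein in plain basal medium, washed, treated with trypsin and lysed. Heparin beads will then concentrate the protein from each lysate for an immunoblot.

Heparin can alter uptake only while cells are taking protein up. In CHO cells at 37 °C, low doses boost one cationic protein's signal and high doses block it, so competition assays need titration. Here heparin arrives after lysis, and no such series is needed.

1. Load equal cell equivalents onto excess beads, so that capacity does not limit recovery.
2. Process standards spiked into blank lysate alongside them, to account for losses.
3. Blot within the linear range, so that bands reflect amounts, and compare the time points directly.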